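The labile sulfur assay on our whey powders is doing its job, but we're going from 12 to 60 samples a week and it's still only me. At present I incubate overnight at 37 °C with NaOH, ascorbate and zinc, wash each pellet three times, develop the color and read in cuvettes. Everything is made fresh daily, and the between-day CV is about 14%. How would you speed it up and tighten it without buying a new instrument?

I'd keep the overnight incubation, since it costs no labor and heating harder changes which sulfur you measure. Run three batches of 20 samples in duplicate each week, and save time on washing and reagent preparation.

1. Start with a control powder. Store one well-mixed lot in airtight frozen portions and run three per batch. If they agree within days but shift between days, look at calibration and incubation. If they scatter within a day, look at sampling and pellet loss.
2. Stabilize the calibration. Weighing wet, partly oxidized sodium sulfide daily could explain much of your 14%. Use a commercial certified standard or standardize your stock iodometrically, and chart the curve's slope.
3. Stop making everything fresh. NaOH, zinc acetate and acidic ferric chloride keep for months when well capped, and the acidic diamine keeps for weeks cold and dark. Prepare only the ascorbate mix and working sulfide standards daily. You may be able to drop the ascorbate too, since alkali releases sulfide from protein without a reductant. It does neutralize some of the NaOH, so match your present pH without it, and check that whey results and spike recovery hold.
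4. Test two washes against three on several powders, with and without sulfide spikes. Drop the third only if results and recovery hold, because any leftover ascorbate suppresses the color. Aspirate to a fixed small volume to avoid losing pellet.
5. Pipette the samples. Disperse about 1 g of powder at a known concentration and aliquot while stirring, which is faster and more representative than weighing milligrams. Incubate, wash and develop in the same screw-cap tube.
6. Fix the timing. Use, say, 16 hours within 15 minutes for incubation and 30 minutes in the dark for color. Work in centrifuge-sized groups, adding acidic diamine and ferric reagent and capping each tube before starting the next, since H2S escapes quickly. Spin out any haze before reading.

If you already have access to a plate reader, transfer 200 µL of finished color and read there. Otherwise, disposable semi-micro cuvettes eliminate rinsing. Before switching, compare six to eight powders both ways on three days. A CV below 10% is a reasonable target.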